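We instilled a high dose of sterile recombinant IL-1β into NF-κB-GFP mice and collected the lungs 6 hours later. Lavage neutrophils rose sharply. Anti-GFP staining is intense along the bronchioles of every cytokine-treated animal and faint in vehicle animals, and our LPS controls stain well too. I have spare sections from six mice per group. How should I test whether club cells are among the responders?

Go ahead with double staining. Purified-cell qPCR becomes the deciding test when a weak stimulus inflames the lung without producing visible GFP. Your cytokine already gives intense signal in the region of interest, so the sections can answer this.

Stain for GFP and CC10, include secondary-only controls, and acquire confocal images at identical settings. Blind to treatment, score the percentage of CC10-positive cells containing GFP, then compare groups using each mouse as one replicate. A consistent increase over vehicle shows that club cells activated the reporter.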